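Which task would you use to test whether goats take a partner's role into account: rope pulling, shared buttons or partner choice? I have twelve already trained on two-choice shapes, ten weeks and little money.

Shared buttons, run as a joint Simon task, would be my pick, provided you also teach them when not to press. It builds on their shape training and needs only two cheap panels and a mesh divider. Assign one shape to the left button and the other to the right, then show one at a time on either side. If goats represent the partner's role, the advantage when shape and button sides match should be larger with a working partner than alone.

- In weeks 1 to 3, train the rule with central shapes to 80% over two sessions, at 20 to 30 trials daily.
- In week 4, present shapes laterally with both buttons available, to confirm that there is a Simon effect to share.
- In weeks 5 and 6, train go/no-go with one button and central shapes to the same criterion, gradually lengthening the wait.
- In weeks 7 to 9, give each goat one button and test it alone, with a working partner and with a passive companion. Counterbalance the order and aim for 100 trials per condition, leaving week 10 spare.

Pair familiar, tolerant goats, feed them separately, and film first approaches and latencies. Reward correct withholding throughout. After only two-choice training, a goat may always press when alone, scoring 50% on both trial types and hiding an effect that needs no partner. This may not hold for your goats, so check press rates for each shape in every condition.

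If fewer than about eight learn the rule by week 3, or withholding by week 6, switch to rope pulling with a delayed partner, which tests the simpler question of whether they wait for help. Partner choice is better for asking whom they prefer to work with, but needs a trained cooperative task first.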